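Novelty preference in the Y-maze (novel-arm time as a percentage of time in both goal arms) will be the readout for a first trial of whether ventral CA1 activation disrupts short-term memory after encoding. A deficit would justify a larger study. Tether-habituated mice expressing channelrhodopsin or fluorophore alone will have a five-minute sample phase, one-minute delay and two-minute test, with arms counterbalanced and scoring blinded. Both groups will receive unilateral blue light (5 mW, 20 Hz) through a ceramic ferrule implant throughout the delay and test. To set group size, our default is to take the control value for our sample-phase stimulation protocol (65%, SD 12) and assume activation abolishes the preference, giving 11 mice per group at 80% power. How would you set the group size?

I'll check the arithmetic first. A fall from 65% to 50% with an SD of 12 is a standardised effect of 1.25, which needs about 11 mice per group. The question is whether those inputs carry over.

The 65% comes from mice illuminated during the sample phase, so they made their test choices with the light off. Now it will be on while they choose. Could that matter without opsin? Heating should be small with 5 mW pulsed on one side, and the mice are habituated to the tether. But ceramic ferrules and sleeves can leak visible light, and no shielding is mentioned. A 20 Hz blue flicker on the head could distract a mouse or compete with the distant visual cues it uses to recognise the novel arm. Tether habituation doesn't cover that.

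Both groups get the light, so it won't masquerade as an opsin effect. It could still pull controls towards 50%, shrinking the preference available to abolish. With the same SD, a control mean of 60% needs about 24 mice per group, and 57.5% needs about 42. At 60%, groups of 11 would have under 50% power, so a real deficit could easily be missed and the larger study dropped. I don't know that controls will fall, but the old protocol cannot tell me that they won't.

Complete abolition is also optimistic, although defensible for a first screen for a large effect. Activation during the test could alter anxiety or retrieval as well, but the follow-up can separate those. The control preference is what I need now, and simply adding mice won't help if it has vanished.

I would therefore cover the ferrule connection with opaque shielding, then run about 12 separate fluorophore-only mice with light throughout the delay and test. Their mean will have a standard error near 3.5 points, so I would size the trial on that mean less one standard error, against 50%, using their SD. That means about 24 per group if the resulting figure is 60%, and 11 only if it still reaches 65%.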